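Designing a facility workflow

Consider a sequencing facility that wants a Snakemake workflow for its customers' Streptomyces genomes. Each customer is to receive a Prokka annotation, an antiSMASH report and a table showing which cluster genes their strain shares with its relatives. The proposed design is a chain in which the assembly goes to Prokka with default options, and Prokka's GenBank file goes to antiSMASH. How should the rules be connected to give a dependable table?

Make the unannotated assembly the input to both rules, so that antiSMASH calls its own genes. The antiSMASH rule can use this shell command:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir {params.outdir} {input.fasta}`

Chaining the programs passes along a filter. Prokka's defaults remove coding sequences that overlap predicted RNAs on either strand, so one small tRNA can erase a long enzyme gene from the report. However rare or common this proves among a facility's samples, an affected customer will see what looks like gene loss.

Route the comparison genomes through the same rule as FASTA, since imported annotations can share the defect. Downstream, one rule should match genes by protein similarity and order, another should join Prokka locus tags by coordinates and strand, and a third should check apparent absences with tblastn. The join must retain genes that have no Prokka partner. Those with close homologues are reported as present, with a conflict flag.

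The facility should therefore build two parallel branches and generate its table from the antiSMASH branch.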